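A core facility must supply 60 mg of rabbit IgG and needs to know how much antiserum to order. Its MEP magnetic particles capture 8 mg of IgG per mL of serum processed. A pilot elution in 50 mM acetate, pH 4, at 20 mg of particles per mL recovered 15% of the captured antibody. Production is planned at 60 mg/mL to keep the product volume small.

The order is 60/(8f) mL, where f is the fraction released, so everything depends on elution.

Suppose antibody partitions between particles and liquid. The ratio of retained to released antibody then grows with particle concentration c:

(1 − f)/f = Kc, giving f = 1/(1 + Kc).

Using the pilot recovery directly suggests 50 mL. However, the pilot implies K ≈ 0.28 mL/mg, so production would release under 6% and need about 135 mL.

Acidifying the weak buffer further may not help, whereas strengthening it can sharply reduce K. For ten minutes of mixing in 0.5 M total acetate at pH 4, provisionally take K = 0.017 mL/mg. Then f is about one half at 60 mg/mL and three quarters at 20 mg/mL, requiring roughly 15 and 10 mL respectively.

Budget for the latter conditions, adding a margin for cleanup because purity may be only about 75%. Since laboratories report mixed outcomes, first fit your own K for several acetate strengths with an IgG-specific assay, and inspect albumin by SDS-PAGE.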